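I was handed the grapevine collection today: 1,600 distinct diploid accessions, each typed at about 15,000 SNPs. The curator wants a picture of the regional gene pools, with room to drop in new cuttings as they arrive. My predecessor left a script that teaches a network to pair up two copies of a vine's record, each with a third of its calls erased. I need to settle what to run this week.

Erasing feels safe because it falsifies nothing, but by itself it could leave me about four times as many misplaced vines. Erasing more won't repair that. I need changes the network cannot see marked.

For each copy I'll choose a rate uniformly up to 0.99 and shift that share of calls by one allele: 0 and 2 to 1, and 1 randomly up or down. Erasure comes second, as an extra. Grape gene pools overlap, and the benefit there is uncertain, so I'll compare against the old script on withheld accessions.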